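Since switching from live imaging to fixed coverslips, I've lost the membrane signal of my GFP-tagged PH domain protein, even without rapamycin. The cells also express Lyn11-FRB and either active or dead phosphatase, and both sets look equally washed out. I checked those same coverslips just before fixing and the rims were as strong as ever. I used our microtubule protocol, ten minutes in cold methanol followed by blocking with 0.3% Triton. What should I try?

Switch to formaldehyde and leave out the Triton. Methanol extracts the lipids your PH domain binds without crosslinking the protein in place, and Triton removes more of what remains. Good rims just before fixation, lost with both enzymes, point squarely at the processing.

For the next batch, I'd do the following:

- Fix in fresh, methanol-free 4% formaldehyde in PBS for 15 minutes at room temperature. Add it straight after removing the medium, since long washes can change lipid levels.

- Rinse three times in PBS, quenching with 50 mM ammonium chloride for 10 minutes along the way.

- Skip permeabilization and blocking if you only need the fluorescent proteins.

- Image in PBS the same day, preferably by confocal, since hardening mountants flatten cells and make rims harder to see.

If the rims are still weak, add 0.1 to 0.2% glutaraldehyde to the fixative, which captures the protein faster. Quench its autofluorescence with freshly made sodium borohydride at 1 mg/ml for about seven minutes. This fixative also preserves microtubules well, should you need them in the same cells, although it can mask some epitopes.

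If you need antibody staining, permeabilize after fixation with 0.05 to 0.1% saponin and keep it in the blocking and antibody solutions, because its effect is reversible. Staining on ice helps preserve the plasma membrane. Check that your usual buffers contain no Triton or Tween.

Before repeating the experiment, try formaldehyde with and without glutaraldehyde on two untreated samples, ideally in glass-bottom dishes. Image the same cells live, after fixation and after any permeabilization, using identical settings, so you can see which step costs you signal. Then confirm that rapamycin removes the rim with active phosphatase and spares it with the dead one.

Some PH domains lose contrast even with careful fixation. If yours does, quantify the translocation live and keep fixed coverslips for the costaining.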